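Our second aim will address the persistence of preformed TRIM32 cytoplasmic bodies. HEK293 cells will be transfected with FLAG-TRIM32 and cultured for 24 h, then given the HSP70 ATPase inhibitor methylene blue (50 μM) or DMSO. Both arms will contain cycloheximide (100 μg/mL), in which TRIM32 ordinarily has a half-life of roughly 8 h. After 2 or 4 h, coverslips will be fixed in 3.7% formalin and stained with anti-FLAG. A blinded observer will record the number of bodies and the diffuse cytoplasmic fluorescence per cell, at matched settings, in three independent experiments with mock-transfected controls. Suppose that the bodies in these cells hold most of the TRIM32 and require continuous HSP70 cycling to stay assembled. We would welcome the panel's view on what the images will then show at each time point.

Fewer bodies could mean either that TRIM32 has dispersed or that it has been destroyed, so it is worth working out how much protein should remain. With synthesis blocked and an 8 h half-life, about 84% remains at 2 h and 71% at 4 h. This loss applies to both arms, although methylene blue could accelerate it, since disturbing HSP70 can send client proteins for degradation.

Your diffuse fluorescence measurement separates these possibilities. Suppose, for illustration, that 80% of the protein starts in bodies and 20% is diffuse. Complete dispersal with normal turnover would raise the diffuse signal about fivefold over the matched DMSO arm. To erase that rise, the half-life would have to fall to roughly 1 h for the first time point, or 1.5 h for the second. Nothing here suggests so large an acceleration, and a doubling of turnover would still leave an obvious increase. Integrated fluorescence per cell, or a blot of whole-cell SDS lysate, would confirm that the protein remains.

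Methylene blue is also a far-red fluorophore and a photosensitizer. However, much of it should wash out during staining, and a green secondary antibody with incubation in the dark should keep optical interference and light damage small beside a severalfold redistribution.

On your supposition, the treated cells should show fewer, smaller bodies and brighter diffuse cytoplasmic staining than DMSO cells at 2 h. By 4 h, I would expect few bodies and predominantly diffuse staining, although the exact pace depends on how completely HSP70 is inhibited. The diffuse signal may plateau or dip slightly between those times as turnover continues, while remaining well above the control. DMSO cells should retain distinct bodies over a faint cytoplasm, with total signal down by roughly 15% and 30% from the start.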